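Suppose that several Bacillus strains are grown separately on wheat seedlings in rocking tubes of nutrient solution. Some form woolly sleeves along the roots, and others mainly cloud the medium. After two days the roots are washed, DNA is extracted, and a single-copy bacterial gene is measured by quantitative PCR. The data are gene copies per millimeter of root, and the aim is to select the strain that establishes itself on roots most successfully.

Ranking by copy number assumes that washing spares all strains equally, yet thick sleeves can mostly tear off.

Let N be the original load, r the fraction retained and e the extraction efficiency. The reading is Y = erN. With equal extraction, Y₁/Y₂ = (r₁/r₂)(N₁/N₂), so low retention can reverse a ranking. Further washing shrinks r, and PCR cannot detect discarded cells.

It follows that we should keep r high with two slow, identical dips, and photograph spare roots before and afterward. Pictures reveal loss but supply no correction factor, so we need another measurement, one to which detachable cells can contribute.

Pair at least six additional colonized, dipped seedlings per strain with one sterile seedling each, in fresh medium without further inoculum. Rock for 48 hours, then dip and assay the recipients. Rank both assays by mean log copies/mm. Where they conflict and losses look heavy, weight the recipients more, although they also lose cells.

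Evidence extends only to one hydroponic Bacillus lineage, so inspect your own images and confirm leaders in pots.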